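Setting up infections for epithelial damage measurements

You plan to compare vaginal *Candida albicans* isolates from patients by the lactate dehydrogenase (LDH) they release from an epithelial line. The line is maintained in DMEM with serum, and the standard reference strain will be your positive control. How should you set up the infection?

These are clinical isolates, so the vigorous reference cannot vouch for them. They can remain yeasts or short germ tubes in shaken, serum-free DMEM while it forms hyphae. Most filament in buffered RPMI-1640.

1. Seed 5 × 10⁴ cells per well in 96-well plates, grow to confluence and serum-starve overnight. Count a spare well to set the dose.
2. If the cells tolerate it, infect in serum-free, phenol red-free RPMI under CO₂, at one yeast per 100 cells. Serum adds background LDH and can clump hyphae.
3. On the first plate, run the reference and four to six isolates in both serum-free media, including one higher dose. RPMI's advantage for detecting damage is unproven.
4. Give each medium uninfected and full-lysis wells to define its range.
5. Inspect hyphae at 4 and 24 hours, and read supernatant LDH at 24 hours, so you can relate shape to damage.
6. Keep DMEM if both media give clear signals and similar rankings, or if the higher dose rescues it without saturating the reference. If isolates cause damage only in RPMI, adopt RPMI.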